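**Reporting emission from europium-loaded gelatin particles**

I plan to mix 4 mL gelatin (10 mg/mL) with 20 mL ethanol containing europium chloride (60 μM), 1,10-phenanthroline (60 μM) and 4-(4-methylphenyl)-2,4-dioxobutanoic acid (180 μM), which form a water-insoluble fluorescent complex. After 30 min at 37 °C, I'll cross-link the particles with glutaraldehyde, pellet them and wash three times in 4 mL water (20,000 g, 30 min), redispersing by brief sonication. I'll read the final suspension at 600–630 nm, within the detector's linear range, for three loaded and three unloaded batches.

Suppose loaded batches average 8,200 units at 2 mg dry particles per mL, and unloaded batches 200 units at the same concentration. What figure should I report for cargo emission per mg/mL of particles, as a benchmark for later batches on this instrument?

Report 4,000 units per mg/mL of particles. Subtracting the unloaded signal gives 8,200 − 200 = 8,000 units, which you divide by 2 mg/mL. The unloaded batches account for scatter and for fluorescence from the cross-linked gelatin, and the reading is within the detector's linear range.

Assigning this emission to the particles assumes that little comes from free complex in the surrounding liquid, and your preparation makes that reasonable. Complex still dissolved in the ethanolic mixture leaves with the first supernatant. If roughly 0.1 mL stays with each pellet, only about 0.4% of that liquid is retained, and each 4 mL wash dilutes it about fortyfold again, leaving a negligible amount after three washes. Brief sonication could matter if it extracted the cargo, but a water-insoluble complex has little tendency to leave cross-linked particles for water. Any traces that did dissolve would also tend to emit weakly, because water quenches europium when it binds to the ion.

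Calculate the value for each loaded batch separately and report the mean and standard deviation of the three. Record the excitation wavelength, the 600–630 nm emission window, slit widths, gain, cuvette and temperature alongside it, since the units depend on those settings. Later batches, freshly redispersed and read the same way at 2 mg/mL, can then be compared directly with 4,000 units per mg/mL.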